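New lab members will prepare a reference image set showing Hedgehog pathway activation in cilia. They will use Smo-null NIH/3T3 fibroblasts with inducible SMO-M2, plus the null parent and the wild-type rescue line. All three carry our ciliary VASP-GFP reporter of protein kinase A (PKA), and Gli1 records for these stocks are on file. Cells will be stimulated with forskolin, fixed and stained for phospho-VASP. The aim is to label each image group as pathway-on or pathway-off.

The variant here is SMO-M2, a constitutively active Smoothened that both suppresses this reporter and induces Gli1. A low signal misleads with the pseudosubstrate mutant W622A/R632A/R633A, which suppresses the reporter without inducing Gli1, and it cannot establish activation for an untested mutant. This set contains neither, so the ordinary reading applies.

1. **Set the forskolin response.** Without the agonist SAG, titrate forskolin in null cells to an intermediate signal. This leaves room to see changes in either direction.
2. **Confirm that H89 blocks the response.** Blocking it with a PKA inhibitor supports reading the stain as PKA activity.
3. **Induce SMO and treat the cells.** Prepare each line with and without SAG. A schedule of 100 nM SAG for 24 hours, followed by 100 nM forskolin for 15 minutes, works. SMO-M2 is active without agonist, but wild type needs it to serve as the positive control.
4. **Check ciliary SMO.** Compare SMO-M2 with SAG-treated wild type, so that a difference in amount isn't mistaken for a difference in activity.
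5. **Segment cilia on GFP.** Selecting them on phospho-VASP would miss the dim cilia that you most want to measure.
6. **Calculate the ratio.** Subtract the surrounding background in each channel, then divide phospho-VASP by GFP. This corrects for the amount of reporter in each cilium.
7. **Inspect the controls.** SAG-treated wild type should fall below null. If it doesn't, fix the assay before saving reference images.
8. **Compare with the Gli1 records.** Results with this reporter differ between labs, so take a moment to check that the groups with low ratios are the ones that express Gli1 in our hands.

With those routine checks passed, read the images as usual. Label the suppressed SMO-M2 and SAG-treated wild-type groups pathway-on, and label the null group pathway-off.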